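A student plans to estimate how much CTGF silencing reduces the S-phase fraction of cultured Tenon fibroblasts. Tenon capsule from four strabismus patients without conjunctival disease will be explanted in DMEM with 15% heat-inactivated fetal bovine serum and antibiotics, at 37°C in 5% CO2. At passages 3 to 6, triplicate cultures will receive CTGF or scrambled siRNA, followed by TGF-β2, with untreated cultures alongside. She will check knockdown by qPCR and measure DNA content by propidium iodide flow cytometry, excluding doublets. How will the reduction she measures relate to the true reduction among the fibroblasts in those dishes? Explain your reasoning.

If the estimate were wrong despite good knockdown and clean singlet histograms, the first step to revisit would be the explant. Neither qPCR for CTGF nor propidium iodide identifies the cells being counted, so conjunctival epithelial, vascular or blood cells could enter the denominator unnoticed. If they were unresponsive and equally common in both arms, the measured drop in percentage points would equal the true drop multiplied by the fibroblast fraction.

Halving the effect would therefore require about half the cells to be something else. That is implausible here. Tenon capsule is fibroblast-rich connective tissue, and DMEM with serum strongly favours fibroblast outgrowth. Blood cells are lost with medium changes and passaging, while epithelial and endothelial cells compete poorly without their own supplements. By passages 3 to 6, contamination is likely to be a few percent at most, as a rough estimate. Even 5% would only turn a true ten-point drop into 9.5 points.

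A second possibility is that the bulk qPCR result hides some untransfected cells. These would make the effect smaller than that of complete silencing. However, they are still fibroblasts in those dishes, so they reduce the true and measured effects equally and create no discrepancy between them.

The last step is assigning cells to S phase, whose early and late portions overlap the G1 and G2 peaks. With the usual RNase treatment and consistent histogram fitting, this adds modest uncertainty. A serious distortion would require substantially different peak widths or debris between the arms, which is unlikely when both receive the same transfection and TGF-β2 treatment.

The measured reduction, taken as CTGF siRNA against scrambled siRNA with TGF-β2 in both, should therefore approximately equal the true reduction among the fibroblasts in those dishes, with no substantial systematic dilution or exaggeration.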